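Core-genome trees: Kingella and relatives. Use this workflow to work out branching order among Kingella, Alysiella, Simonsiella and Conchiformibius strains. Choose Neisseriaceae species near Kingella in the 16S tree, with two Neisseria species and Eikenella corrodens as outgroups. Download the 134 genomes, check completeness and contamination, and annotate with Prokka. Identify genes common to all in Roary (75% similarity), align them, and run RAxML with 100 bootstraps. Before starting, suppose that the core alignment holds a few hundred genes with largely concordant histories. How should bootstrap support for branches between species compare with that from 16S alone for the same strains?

The core-genome tree should have much stronger support. The 16S gene offers about 1,500 positions, most of them identical among these relatives, so a branch may rest on a handful of substitutions that are easily lost on resampling. A few hundred genes provide roughly a few hundred thousand positions, including many faster-evolving sites. Nearly every bootstrap replicate should then contain ample evidence for the same splits.

Recombination is what could undo this. Many Neisseriaceae are naturally competent, and exchange between species can give genes conflicting histories. Concatenating them can weaken support or produce high support for a misleading branch. That would require conflict across a substantial share of the informative sites, however, and these genes are largely concordant. Occasional transferred segments will be outweighed by the shared signal, whereas one transfer within 16S can distort the whole single-gene result. Exchange within species mainly blurs relationships among strains, leaving the branches between species intact.

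The expectation therefore holds. Most branches between species should reach or approach 100% in the core-genome tree, while 16S will probably leave several, especially short internal branches, below about 70%. Branches already well supported by 16S have little room to improve, and an exceptionally short branch may remain uncertain in both trees. One hundred replicates are enough to show the overall gain clearly.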